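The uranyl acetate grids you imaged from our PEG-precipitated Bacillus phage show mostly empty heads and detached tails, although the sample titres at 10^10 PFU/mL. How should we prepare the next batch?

I would skip PEG, since precipitation and resuspension are the likeliest sources of damage. Your titre counts only the survivors.

1. Filter 10 mL of fresh lysate at 0.45 µm, without chloroform.
2. Pellet at about 25,000 g for one hour at 4 °C.
3. Let the pellet loosen overnight in cold SM with 10 mM magnesium, without vortexing. Wash once, finishing in 50 to 100 µL. Avoid water and EDTA, which destabilise heads, and phosphate, which precipitates uranyl.
4. Bring it within a day, with some unconcentrated lysate and the old preparation.

Ask for both uranyl acetate and neutral 2% ammonium molybdate. Damage with only one implicates the stain, whereas damage only after concentration implicates handling. If the lysate is also full of empty heads, a caesium chloride step gradient with gradual dialysis should separate them out.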